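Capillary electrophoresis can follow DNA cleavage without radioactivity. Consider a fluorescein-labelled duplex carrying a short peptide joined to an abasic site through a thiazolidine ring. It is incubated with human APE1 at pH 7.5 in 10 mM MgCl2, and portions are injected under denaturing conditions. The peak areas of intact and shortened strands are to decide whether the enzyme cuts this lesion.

In this buffer, even micromolar APE1 barely cuts such adducts, whatever the detector. Before declaring resistance, also test nucleotide incision conditions: pH 6.8 and, most importantly, 0.1 mM MgCl2, allowing for carried-over EDTA. Expect roughly 20 nM enzyme to saturate a slow reaction, so extend incubation rather than adding more. Follow the adduct peak's share of total area for at least 40 minutes against an enzyme-free control. Finally, label the 3′ end. Direct incision leaves the peptide on that fragment, shifting it from the ordinary abasic product. Check each new adduct separately.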